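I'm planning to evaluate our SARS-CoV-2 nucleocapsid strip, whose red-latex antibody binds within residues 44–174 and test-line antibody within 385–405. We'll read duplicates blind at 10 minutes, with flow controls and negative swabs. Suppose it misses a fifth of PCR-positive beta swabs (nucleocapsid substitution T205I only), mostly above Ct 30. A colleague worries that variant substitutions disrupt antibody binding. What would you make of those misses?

A substitution can defeat a sandwich assay by weakening either antibody's binding, so the first step is to compare positions. Residue 205 lies in the flexible serine- and arginine-rich linker, 31 residues beyond the region bound by the latex antibody and 180 residues before the test-line region. T205I therefore changes neither epitope. An indirect effect would require it to reshape or mask a distant site enough to cut the signal severalfold. That is unlikely, because the RNA-binding domain folds independently and the C-terminal tail is disordered. Substitutions within those regions in other variants would deserve their own check, but they cannot explain misses in these swabs.

The other candidate is too little antigen. PCR amplifies its target, whereas a strip needs enough protein to form a visible line. At Ct 30, a sample has roughly a thousandth of the RNA present at Ct 20, and strips commonly lose sensitivity around Ct 25–30, depending on the assay and sampling. Misses concentrated above 30 fit this well. A modest affinity loss would also affect weak samples first, so the pattern alone does not exclude one, but the epitope positions give little reason to suspect it. Valid flow controls make running failures unlikely, although they do not show that a swab collected enough material.

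The misses are most likely ordinary low-antigen samples below the strip's detection limit, with no evidence of escape by beta. Report the roughly 80% sensitivity alongside results by Ct band, since the overall figure depends on how many weak samples were included, and retest any low-Ct misses individually. If the colleague wants direct confirmation, matched dilutions of ancestral and T205I nucleocapsid in extraction buffer should give essentially the same detection limit. There is no reason here to change either antibody.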